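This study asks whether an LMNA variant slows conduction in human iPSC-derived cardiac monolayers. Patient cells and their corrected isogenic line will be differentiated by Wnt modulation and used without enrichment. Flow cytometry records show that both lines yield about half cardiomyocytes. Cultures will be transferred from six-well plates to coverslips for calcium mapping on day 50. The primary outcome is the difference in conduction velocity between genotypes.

**Eligible preparations.** Both genotypes will be replated on day 16, once beating is coordinated, and maintained on their coverslips for 34 days. Transfer near the recording date is excluded because mixed cultures older than about 20 days can lose much of their ability to reconnect. The resulting slow, fragmented conduction could pass for an LMNA phenotype. Matching recording age alone would not prevent this.

**Pilot.** Evidence for that boundary is limited, so each line will first be replated on days 14, 18 and 24 and mapped on day 50.

**Sheet quality.** We will assess 1:1 capture and wavefront continuity at 60 and 100 bpm. At 100 bpm, traces from two equal regions at least 10 mm apart along the wave's path will be aligned by their first peaks and correlated. A provisional uniformity cutoff of 0.8 will be calibrated against age-matched, undissociated wells. Connexin 43 staining will not substitute for mapping.

**Comparison.** Velocity will be modelled with genotype as a fixed effect and differentiation batch as a random effect. Nonuniform sheets will be reported by genotype, and any difference will be checked in the undissociated wells.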